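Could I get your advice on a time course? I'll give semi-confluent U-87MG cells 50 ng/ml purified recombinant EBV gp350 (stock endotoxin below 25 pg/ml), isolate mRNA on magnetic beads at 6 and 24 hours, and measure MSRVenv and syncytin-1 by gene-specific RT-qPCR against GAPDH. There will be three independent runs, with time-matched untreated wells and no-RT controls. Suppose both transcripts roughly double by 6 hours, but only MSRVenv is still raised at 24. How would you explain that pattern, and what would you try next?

My first thought is to ask whether gp350 is really the stimulus, since recombinant proteins can carry contaminants that activate inflammatory signalling. Endotoxin is the obvious candidate, but the stock contains less than 25 pg/ml before dilution. Even a dilute stock of 5 µg/ml would leave under 0.25 pg/ml in the wells, far below the nanogram-per-millilitre levels usually used to stimulate glial cells. Another impurity would have to be very potent as a minor fraction of only 50 ng/ml purified protein, so I consider that unlikely.

I also wonder about the measurement, because these are related HERV-W sequences with many genomic relatives. Clean no-RT controls would dispose of DNA carryover, and the divergence at 24 hours argues that the assays are seeing different transcripts. A fall in GAPDH could inflate both values, but it could not change one relative to the other. Your time-matched wells also cover the effect of increasing confluence.

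So I would read this as a modest, real response to gp350, transient for syncytin-1 and more sustained for MSRVenv. Syncytin-1 comes from one locus, ERVWE1, whereas MSRV-type transcripts can come from several loci with different regulatory surroundings. A shared early signal could therefore switch off at ERVWE1 while persisting elsewhere, although slower decay of MSRVenv RNA would give the same pattern. I would next sample at about 2, 6, 12, 24 and 48 hours, and separate those explanations with a short 4-thiouridine pulse for new transcription and a chase for half-life. Washing out gp350 at 6 hours would show whether continued exposure is needed. I would then add a dose series, a gp350-blocking antibody with an isotype control, and NF-κB or protein kinase C inhibition to probe the pathway, before checking whether envelope protein rises too.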